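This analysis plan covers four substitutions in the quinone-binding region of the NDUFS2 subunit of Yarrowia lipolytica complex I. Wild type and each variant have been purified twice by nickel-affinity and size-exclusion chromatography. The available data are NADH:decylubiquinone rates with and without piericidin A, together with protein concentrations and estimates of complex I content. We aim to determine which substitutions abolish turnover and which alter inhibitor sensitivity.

All preparations will be reassayed with 200 µM deamino-NADH and 200 µM decylubiquinone, with and without 1 µM piericidin A. The alternative dehydrogenase NDH2 can pass through both columns in variable amounts, making inactive variants appear active and resistant with NADH, but it essentially ignores deamino-NADH. Inhibited wild type will define background. Variants whose deamino-NADH rates match it and do not fall with piericidin will be reported as having no detectable activity. Only rates clearly above background will be normalized to complex I content, because normalization magnifies background too.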